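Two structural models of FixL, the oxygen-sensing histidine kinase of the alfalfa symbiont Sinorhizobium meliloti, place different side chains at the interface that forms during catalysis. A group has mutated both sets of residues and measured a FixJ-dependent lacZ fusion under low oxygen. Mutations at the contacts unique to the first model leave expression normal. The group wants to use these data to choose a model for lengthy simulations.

These readings arise in two stages: FixL supplies phosphate to FixJ, and phosphorylated FixJ occupies a promoter. As a simplified description, write output as

Y = Ymax × ca/(K + ca),

where c is kinase abundance, a is activity relative to wild type, and K is the supply giving half-maximal output. Defining S = c/K, at equal abundance,

Ymutant/Ywild type = a(1 + S)/(1 + aS).

When aS is large, this ratio approaches one even for small a. Normal expression thus cannot rule out the first model's contacts. A blot estimates c but leaves K unknown, and replication cannot separate a from S.

We need a measurement proportional to a. For purified kinase, label per protein follows approximately L = Lmax(1 − exp(−akt)), with k the wild-type rate constant. Late samples converge, but early on L ≈ Lmax × akt. Therefore

a = initial mutant slope / initial wild-type slope.

This leads to the procedure.

1. Compare reporter values with wild type and empty vector, and confirm receptor abundance in defective mutants.

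2. Purify wild type, a phosphoacceptor histidine-to-alanine control, and the variants, prioritizing those with normal expression. This FixL has no receiver domain, so no aspartate needs replacing.

3. Find wild type's linear range under low oxygen. Within it, label equal protein amounts with [γ-32P]ATP, at least three times.

4. After SDS-PAGE, divide background-subtracted autoradiograph signal by Coomassie signal and calculate a.

5. Choose a cutoff outside wild-type preparation variability, starting arbitrarily at 0.5. Lower activity means important. Normal activity with normal expression means unimportant here. Normal activity with defective expression requires phosphotransfer, phosphatase and localization tests. Intervals straddling the cutoff remain unresolved.

6. Examine weak variants for aggregation by size exclusion. Suspect the preparation or assay sensitivity if one works in cells yet never labels.

Weigh the two models against these calls, and report both assays.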